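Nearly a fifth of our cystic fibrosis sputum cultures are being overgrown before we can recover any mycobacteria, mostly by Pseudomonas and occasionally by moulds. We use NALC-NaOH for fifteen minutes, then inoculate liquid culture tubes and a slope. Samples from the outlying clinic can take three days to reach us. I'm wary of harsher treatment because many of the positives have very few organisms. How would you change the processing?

I'd leave the NALC-NaOH as it is and add a selective plate, RGM medium or NTM Elite agar, which suppresses Pseudomonas and most moulds without decontamination.

1. Before adding alkali, plate 100 µL of sputum homogenised with dithiothreitol. Incubate at 30°C for four weeks, sealed against drying. This is particularly good for M. abscessus, but keep your liquid culture and slope for slow growers and TB.
2. Have the clinic refrigerate samples immediately and send them with cold packs. Compare contamination by site first, as an excess there points to transport.
3. If local samples are equally affected, check digestion and supplements. Use fresh NALC, vortex until fully liquefied, confirm at least 1% final NaOH, and check the antibiotic supplement is in date. Doubling PANTA can help, but may slow mycobacterial growth.
4. Refrigerate leftover sediment and reserve oxalic acid for samples that overgrow. Add an equal volume of 5% acid for 30 minutes, then neutralise, concentrate and reinoculate. It works well on Pseudomonas but can lose scanty positives.

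Stain contaminated broths for acid-fast bacilli and subculture onto the selective agar before discarding them. For persistent overgrowth, try 1% chlorhexidine on a fresh sample, using egg-based slopes, which neutralise it.

Run about 100 samples in parallel, comparing mycobacterial recovery as well as contamination.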